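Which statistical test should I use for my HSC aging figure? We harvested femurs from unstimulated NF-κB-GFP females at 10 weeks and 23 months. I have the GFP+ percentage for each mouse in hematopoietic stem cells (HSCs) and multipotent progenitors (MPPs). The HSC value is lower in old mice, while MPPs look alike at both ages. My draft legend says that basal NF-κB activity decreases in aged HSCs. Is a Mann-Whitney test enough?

What stands out is that your HSCs dropped while your MPPs held steady. A general weakening of the pathway or transgene would be expected to affect both. Your pattern could instead arise if strongly activated old HSCs differentiate and leave the gate, while those remaining signal too weakly to turn green.

As a rough model for rare positives, fraction positive ≈ detectable activation rate / (GFP loss rate + excess exit rate). Mann-Whitney can compare the fractions, but it cannot tell you which rate changed. Here is what your legend needs.

1. Above all, get a measure that bypasses GFP. Pool fresh lineage-negative Sca-1+ c-Kit+ (LSK) cells for phospho-p65 (Ser536), and assay HSCs for Il6 transcript and surface IL-6R and TLR4. These can all go up with age as the green fraction goes down.
2. Plot your existing values as pairs within mice, defining HSCs as CD150+ CD34− LSK and MPPs as CD34+ LSK. Check that HSCs fall short of MPPs only in the old group.
3. Make sure the old transgene works. Divide each LSK sample, leave half untreated, and give half LPS plus Pam3CSK4, starting at 200 ng/ml and 1 µg/ml. Read GFP after eight hours. A feeble response raises the possibility of silencing or a signaling defect.
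4. Ask what the green cells become. For each age, put 500 sorted GFP+ HSCs and 500 GFP− HSCs into separate methylcellulose cultures. After twelve days, replate 5,000 cells from each. The deficit is 1 − (secondary colonies from GFP+ / secondary colonies from GFP−).

Keep your legend only if step 1 also shows a decrease. If it shows an increase, with induction preserved and a bigger old deficit, write that basal signaling rises and activated HSCs may be lost. Keep the word "may": this reversal is known from one reporter line, and neither missed weak activity nor exit has been shown directly. Fate tracing would test the latter.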